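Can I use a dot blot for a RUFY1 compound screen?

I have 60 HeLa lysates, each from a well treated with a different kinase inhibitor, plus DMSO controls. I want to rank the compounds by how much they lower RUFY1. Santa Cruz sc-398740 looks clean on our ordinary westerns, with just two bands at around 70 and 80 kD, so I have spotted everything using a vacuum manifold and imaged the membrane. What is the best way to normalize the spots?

You will need to run those lysates on gels. In HeLa, only this antibody's 80 kD band responds to RUFY1 knockdown. Its 70 kD band is non-specific, although the short isoform has that size too, and a dot pools both signals.

Normalizing for loading cannot separate them. If a constant contaminant supplied a third of the DMSO signal, even complete RUFY1 loss would leave a spot one third as bright. A compound that lowered the contaminant could also look like a hit.

Resolve the doublet fully, with DMSO controls on every gel. Measure the upper band as area × (band mean − background mean), using a bright-on-dark image and keeping both boxes clear of the lower band. Divide by your loading control and then by that gel's mean DMSO ratio. Rank those values, labelled as long-isoform RUFY1 rather than total.

This antibody behaviour has not been widely checked, so test your vial with siRNA against all isoforms. The boxed signal should largely disappear while the band below remains.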